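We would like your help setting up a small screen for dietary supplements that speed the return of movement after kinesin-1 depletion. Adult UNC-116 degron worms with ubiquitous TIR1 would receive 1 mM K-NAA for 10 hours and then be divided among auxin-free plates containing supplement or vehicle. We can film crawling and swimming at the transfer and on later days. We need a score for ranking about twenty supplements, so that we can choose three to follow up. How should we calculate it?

Most people would calculate percent recovery, counting the score at transfer as zero and untreated performance as 100. For swimming, that can give nonsense. After this pulse, swimming can look normal at transfer, making the denominator nearly zero, and then deteriorate while crawling recovers. A supplement that lessened the decline could be scored as harmful.

First run the protocol with vehicle alone. Blot UNC-116 and film both behaviours at transfer and 24 and 48 hours later. Include age-matched unpulsed degron worms and pulsed TIR1-only worms, and resolve any decline in them before screening.

Then keep those times and controls for the screen, and calculate for each behaviour:

Rescue = (pulsed with supplement − pulsed with vehicle) / (unpulsed with vehicle − pulsed with vehicle).

All values must come from the same time point. Use the score only where the denominator clearly exceeds assay noise. Crawling may already be normal by 24 hours, so it may need an earlier recording.

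Rank the two behaviours separately, and blot your best three candidates. If the motor is still low, describe them as improving movement during partial depletion.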